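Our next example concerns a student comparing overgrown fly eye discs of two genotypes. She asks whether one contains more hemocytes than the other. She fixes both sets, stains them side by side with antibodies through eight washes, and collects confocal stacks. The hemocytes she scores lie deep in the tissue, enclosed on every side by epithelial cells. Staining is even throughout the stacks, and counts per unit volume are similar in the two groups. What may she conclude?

Think back to when those eight washes would worry us. Hemocytes on the outside of a disc can come off, so washing decides which ones get counted. With none, stray cells swamp the comparison. Three or four gentle 10-minute washes can expose recruitment, precisely because controls shed more, and harsh treatment clears both groups. Not every lab finds this, so for a surface count you would run your own wash series to check.

Now, where are her cells? They are surrounded by epithelium and fixed in place. Moving buffer cannot carry them away, however weakly they once adhered. Her washes simply remove unbound antibody, and cutting them back would only raise the background fluorescence.

So she analyzes the data in the ordinary way. She scores coded stacks, divides each count by the tissue volume, averages discs from the same larva, and estimates the difference between genotypes with a confidence interval. She may report that she detected no difference in embedded hemocyte density, with the interval showing how large an effect remains possible.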